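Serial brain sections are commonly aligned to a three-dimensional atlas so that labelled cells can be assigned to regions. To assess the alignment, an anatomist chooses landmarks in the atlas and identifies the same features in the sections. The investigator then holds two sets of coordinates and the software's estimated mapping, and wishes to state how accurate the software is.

The distance between mapped landmarks includes the anatomist's error, which can be several times the software's. Repeated marking cannot expose consistent mistakes. Therefore, reslice the atlas obliquely, apply realistic shifts, rotations, warps and contrast changes, and save the true section-to-atlas mapping G. Register this stack with unchanged settings to obtain T, and have the anatomist mark it blind. For atlas landmark a, true section position s and mark h, report annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a|. Simulation flatters the algorithm, so also report real-brain distances, labelled as combined error.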